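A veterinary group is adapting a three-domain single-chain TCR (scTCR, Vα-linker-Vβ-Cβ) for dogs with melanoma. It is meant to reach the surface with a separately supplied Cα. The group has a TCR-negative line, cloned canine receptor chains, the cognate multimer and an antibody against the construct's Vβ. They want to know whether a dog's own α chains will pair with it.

Most people would first coexpress the scTCR with one α and stain. But that signal depends on both affinity and available partners. With nowhere else to go, nearly any α rescues the scTCR. In T cells, β captures α while Cα occupies the scTCR, so only pairing that survives both justifies rejection.

The measurements follow from this. Record Vβ fluorescence for scTCR alone (B), with Cα (I), and with α plus a nonparental full-length β from another Vβ family (M). Then (M − B)/(I − B) scales contested pairing against intended assembly. Repeat with several canine α chains. Next add Cα too, and read surviving multimer binding, because Vβ now includes correct assembly.

Binding cannot separate borrowing Cα from replacing Vα. Therefore make a CDR3α point mutant that, with Cα, reaches the surface without binding multimer. Binding restored by intact parental α demonstrates replacement. Test that under competition as well.

The index is unvalidated, and its limited support comes from constructs with mouse constant domains. Confirm in primary canine T cells, comparing mutant plus parental α against mutant plus Cα.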